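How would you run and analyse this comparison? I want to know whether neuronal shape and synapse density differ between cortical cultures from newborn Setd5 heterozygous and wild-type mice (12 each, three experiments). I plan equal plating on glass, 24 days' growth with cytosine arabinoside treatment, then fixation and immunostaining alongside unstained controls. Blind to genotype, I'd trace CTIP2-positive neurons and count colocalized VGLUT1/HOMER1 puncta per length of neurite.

Dendritic growth and synapse formation depend on neighbouring neurons and glia, so equal plating does not guarantee equivalent cultures at day 24. A composition difference could mimic a neuronal phenotype, but it would need to be substantial and consistently follow genotype. Matched dissections and identical cytosine arabinoside treatment limit glial variation, while selecting CTIP2-positive cells and normalizing to length reduce sampling differences. A large bias is unlikely, and neuronal and total nuclear counts in the same fields would reveal one.

Chance overlap of puncta is another consideration in dense cultures. It would matter if it formed a large share of the counts, but it is usually a minority in well-resolved confocal images. Rotating one channel estimates it. Unstained controls measure only autofluorescence, so single-stained coverslips should confirm channel separation.

The comparison is sound as planned. Culture littermates in parallel, keeping each pup separate and excluding striatum, which is rich in CTIP2. Add cytosine arabinoside at the same time and dose once glial support is established. Because CTIP2 is nuclear, include MAP2 for tracing. Measure soma area, total dendritic length, branch points and Sholl profiles in roughly ten neurons per pup, and count VGLUT1/HOMER1 appositions at matched distances from the soma using fixed settings. Fit a mixed model with genotype and experiment as fixed effects and pup as a random effect, giving twelve biological units per genotype. Report differences with confidence intervals, interpreting them as changes in morphology and structural excitatory synapse density of cultured CTIP2-positive neurons.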